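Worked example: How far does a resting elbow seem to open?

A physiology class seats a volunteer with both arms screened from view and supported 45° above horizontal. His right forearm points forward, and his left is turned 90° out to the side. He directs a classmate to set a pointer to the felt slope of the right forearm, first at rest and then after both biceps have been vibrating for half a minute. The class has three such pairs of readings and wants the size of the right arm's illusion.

The standard calculation credits the whole change in pointer angle to the judged arm, which can overlook a contribution from its partner. That matters when the forearms lie parallel, because vibrating the second biceps then takes roughly a fifth off the illusion, probably through a comparison of the arms' spindle signals.

Here, however, the left forearm points sideways, a posture in which that influence largely disappears. The standard calculation is therefore appropriate. Subtract each vibrated reading from its resting reading, average the three differences, and report the result as the right arm's extension illusion, without correction.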